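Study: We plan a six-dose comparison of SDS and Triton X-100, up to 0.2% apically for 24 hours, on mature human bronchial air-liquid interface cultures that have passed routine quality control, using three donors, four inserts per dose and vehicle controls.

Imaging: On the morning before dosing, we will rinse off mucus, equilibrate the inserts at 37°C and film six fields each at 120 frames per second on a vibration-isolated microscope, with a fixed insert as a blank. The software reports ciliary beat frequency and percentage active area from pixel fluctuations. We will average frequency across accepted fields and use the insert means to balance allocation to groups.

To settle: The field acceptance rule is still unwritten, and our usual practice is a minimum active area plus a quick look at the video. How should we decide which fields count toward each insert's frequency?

These videos are taken before dosing, on mature cultures that have passed quality control, and we only need them to balance the groups. That limits how much harm an acceptance rule can do. After exposure, SDS or Triton could stop cilia or strip cells, and discarding quiet fields would hide the injury. At baseline neither detergent has touched the inserts and no groups exist, so exclusion cannot favour a treatment.

A field with very little activity is most likely a sparsely ciliated patch. The software may still assign it a frequency from noise, which would tell us little about the insert. A minimum active area deals sensibly with that, and leaves us measuring the beat rate where there are enough beating cilia to measure.

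Pixels can also fluctuate for other reasons. Lamp flicker and camera noise could pass for beating, but they would appear on our fixed insert, as would any vibration that gets through the isolation. Moving mucus is largely removed by the rinse, and leftover debris or drift should be evident in a quick look at the video. At 120 frames per second, we are sampling comfortably fast enough for cilia beating at roughly 5 to 20 hertz.

The rinse itself can cool the surface and briefly stimulate beating through shear. However, every insert gets the same rinse and then equilibrates at 37°C, so we expect little systematic difference from it, and choosing different fields would not correct an effect on the whole insert anyway. Averaging across up to six fields should smooth local variation well enough for allocation. An occasional borderline call might move an insert slightly in the ranking, with little consequence for the comparison.

We can be confident that our usual practice fits this job, and should write it down as it stands. A field counts if it meets our usual minimum active area and the video shows cilia beating in focus, without obvious drift or moving debris. We then average the accepted fields for each insert and go ahead with allocation.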